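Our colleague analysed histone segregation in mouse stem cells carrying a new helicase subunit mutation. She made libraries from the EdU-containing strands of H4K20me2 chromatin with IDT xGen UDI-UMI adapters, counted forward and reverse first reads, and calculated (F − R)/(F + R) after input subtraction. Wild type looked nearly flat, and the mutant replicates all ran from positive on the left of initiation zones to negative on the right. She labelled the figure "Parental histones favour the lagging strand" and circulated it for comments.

The label is probably backwards. Her formula assumes that the first read has the same orientation as the nascent strand, whereas SCAR-seq with xGen UDI-UMI adapters is reported to return the complementary orientation. Provided that no earlier step exchanged the strands, she should multiply every score by −1, giving **(R − F)/(R + F)**. The mutant curve will then run from negative to positive across initiation zones, which indicates a leading-strand preference of the same magnitude.

Her quality checks could not have caught this. A flat wild-type profile stays flat when inverted, and replicates that share an inversion still match.

The figure also needs a reference whose bias is already established, particularly as the adapter claim traces to the manufacturer without a side-by-side test. H4K20me2 from MCM2-2A cells is a good choice because its leading preference is strong. She should prepare it with the same adapters and run the corrected script. If it shows leading bias, she can relabel the figure. If it is mirrored, she should retrace the strand assignments and follow the control.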